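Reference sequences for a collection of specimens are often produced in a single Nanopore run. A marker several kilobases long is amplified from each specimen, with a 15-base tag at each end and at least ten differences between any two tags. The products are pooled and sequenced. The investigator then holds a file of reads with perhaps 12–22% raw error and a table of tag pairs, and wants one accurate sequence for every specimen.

Each read arises from a molecule passing through a pore, and its tags are miscalled just as its insert is. Sorting software therefore tolerates some edits. Four looks safe for tags ten apart, but noisy tags can exceed that allowance, indels bring tags closer, and searches can match flanking sequence. Enough foreign reads can enter to survive consensus calling and raise average error roughly tenfold.

Require both tags, with at most two edits each, and set primer tolerance separately. Plan for 100 or more reads per specimen after quality and length filtering. Below the minimum of 30, try three edits, then resequence. Cluster each specimen's reads to check for mixed taxa before building and polishing its consensus.

The depth at which accuracy levels off varies, so build consensuses from repeated subsamples at several depths and compare them with independent references. The edit limits rest on limited evidence from R9 chemistry. Check yours by leaving some tag pairs unused and staying below the tolerance at which their share of reads jumps.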